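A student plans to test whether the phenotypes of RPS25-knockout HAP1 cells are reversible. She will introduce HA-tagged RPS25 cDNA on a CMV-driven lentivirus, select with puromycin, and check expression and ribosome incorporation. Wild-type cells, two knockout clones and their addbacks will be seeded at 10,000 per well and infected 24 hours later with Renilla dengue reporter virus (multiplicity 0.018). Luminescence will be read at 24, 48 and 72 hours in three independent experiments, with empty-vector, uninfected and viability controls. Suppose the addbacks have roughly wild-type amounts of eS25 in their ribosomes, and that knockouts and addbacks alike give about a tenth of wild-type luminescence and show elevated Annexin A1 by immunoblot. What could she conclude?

Let's follow one knockout cell. It loses eS25, grows from a single cell into a clone, and has many generations to adjust to its altered ribosomes. Only then do we restore the protein. Its descendants build ribosomes containing eS25, but they also inherit any self-sustaining expression state or genetic change acquired along the way. So we are infecting a cell with repaired ribosomes and a knockout's history.

Could the repair itself hide a rescue? Our cell meets lentivirus and puromycin, then trypsin, and gets a day to settle before dengue arrives. That stress would have to suppress the reporter tenfold and raise Annexin A1, just matching the knockout. Transduction stress usually fades during expansion, wild type shares the replating, and the empty-vector and viability controls should expose an effect that large. The HA tag could also impair eS25, but it would have to abolish rescue of both phenotypes despite normal incorporation, which is unlikely.

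Next our cell spends up to three days in an infected well. We start with only about 180 infectious units, so the later signal depends on spread and cell number. Slower growth could contribute, but a deficit approaching tenfold would be obvious in the viability wells. Whatever sustains the phenotype has already survived selection and expansion, so it should persist through these few days.

She can conclude that restoring ribosomal eS25 does not reverse either phenotype over the period tested, so ongoing absence of eS25 is not needed to maintain them. With two independent clones agreeing, the likeliest explanation is a stable cellular change following eS25 loss, although a shared off-target edit or clonal background remains possible. She hasn't shown that the change is epigenetic, that Annexin A1 causes resistance, or that dengue translation directly requires eS25. To establish the origin, we would supply the cDNA before disrupting the endogenous gene and ask whether that prevents both phenotypes.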